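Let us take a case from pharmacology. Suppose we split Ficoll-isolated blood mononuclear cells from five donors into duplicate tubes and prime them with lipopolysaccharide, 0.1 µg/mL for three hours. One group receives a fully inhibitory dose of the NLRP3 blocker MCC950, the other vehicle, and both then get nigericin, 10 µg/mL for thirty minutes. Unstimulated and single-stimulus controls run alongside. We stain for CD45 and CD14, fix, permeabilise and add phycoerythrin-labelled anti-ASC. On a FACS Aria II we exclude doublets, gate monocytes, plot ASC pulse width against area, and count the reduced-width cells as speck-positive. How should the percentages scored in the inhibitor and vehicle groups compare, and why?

Let's follow a monocyte through the tube. LPS primes it, and nigericin, at roughly 13 µM, drains its potassium. NLRP3 then assembles and gathers the dispersed ASC into one speck about a micrometre across. That speck crosses the laser faster than a whole fluorescent cell does, so we get a narrower pulse for a similar area. MCC950 blocks NLRP3 upstream of that gathering.

Could something else narrow the pulse? Nigericin also disturbs pH and cell volume, fixation shrinks cells, detergent can extract soluble protein, and bulky phycoerythrin may label mainly the speck's surface. But both groups receive all of these, and modest shrinkage is small beside the collapse of fluorescence from a ten-micrometre cell into a dot. To erase our comparison, an artefact would have to mimic that collapse in many cells despite NLRP3 blockade, which is unlikely. Our single-stimulus controls help place the gate, remembering that nigericin alone can produce some real specks in human monocytes. LPS alone can trigger IL-1β release in these cells, but by a route that makes few specks.

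We should also ask whether we lose the responders. Activated monocytes stick to plastic, and pyroptotic ones change scatter, lose some CD14 staining and may break during washing. Those losses would mainly lower the vehicle score, but we would have to lose nearly all responders to abolish the difference. After only thirty minutes of nigericin, plenty should remain, provided our monocyte gate is reasonably generous. Comparing monocyte recovery between tubes will show any undercount.

So we expect a much lower speck-positive percentage with MCC950, close to the unstimulated background, and a clear reduced-width population with vehicle, plausibly tens of percent as a rough estimate and varying by donor. The inhibited cells still lose potassium, but NLRP3 cannot nucleate ASC, so their staining stays diffuse and their pulses stay wide.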